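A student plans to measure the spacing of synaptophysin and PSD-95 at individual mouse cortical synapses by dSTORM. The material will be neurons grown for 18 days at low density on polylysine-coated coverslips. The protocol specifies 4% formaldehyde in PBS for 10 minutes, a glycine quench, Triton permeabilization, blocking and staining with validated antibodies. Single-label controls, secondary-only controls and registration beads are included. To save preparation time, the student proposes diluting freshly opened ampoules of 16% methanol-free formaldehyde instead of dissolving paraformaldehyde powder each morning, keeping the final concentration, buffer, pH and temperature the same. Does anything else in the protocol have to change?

Paraformaldehyde powder is a polymer that, when warmed in slightly alkaline water, breaks down into formaldehyde, present mostly as methylene glycol. A methanol-free ampoule contains the same dissolved species. Diluting the 16% stock fourfold therefore delivers the same fixative as the morning preparation.

Before reaching the cells, formaldehyde could oxidize to formic acid or repolymerize. Both are chiefly concerns for solutions stored after exposure to air, and these ampoules are sealed until use. Methanol, which stabilizes ordinary formalin and can disturb membranes, is absent. The aqueous stock could weaken the PBS by a quarter if added without compensation, but the final buffer and pH are specified as unchanged, so the neurons meet the same osmotic conditions.

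At the coverslip, the fixative enters a thin, sparse culture with almost no diffusion barrier. Equal concentration, temperature and time should give equivalent crosslinking of synaptophysin in vesicle membranes and PSD-95 in the postsynaptic scaffold. Any shrinkage or masking of epitopes within the dense scaffold belongs to formaldehyde fixation generally, and there is no reason for it to increase with the source of the reagent.

Leftover aldehyde is then quenched by glycine and washed away. Since the amount is the same, the quench needs no adjustment. Triton meets equally fixed material, so it should extract no more protein than before, and the antibodies encounter the same epitopes. The ampoule also brings no additive that could persist into the imaging buffer and alter dye blinking or background.

Finally, the localizations become a distance between two protein distributions. That distance could be distorted by channel crosstalk, nonspecific secondary binding or chromatic offset, which the single-label controls, secondary-only controls and beads already address. The substitution affects none of them, so a side-by-side fixation trial would consume 18-day cultures without a plausible difference to detect.

Nothing else has to change. The student can switch to the ampoules and run the protocol as written.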